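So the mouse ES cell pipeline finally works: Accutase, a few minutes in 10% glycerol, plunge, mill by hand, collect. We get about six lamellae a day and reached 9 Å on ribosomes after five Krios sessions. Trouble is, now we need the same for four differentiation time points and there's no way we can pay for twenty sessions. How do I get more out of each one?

Collect many tilt series in parallel by beam shift, using PACEtomo or Tomography 5 multishot. If you currently take one at a time, that can give you three to five times as many.

You'll then need more lamellae, so automate rough milling, polish by hand, and bank 15 to 25 per session, ideally under 180 nm. Screen on a cheaper microscope if available, and target cytoplasm, since ES cells are largely nucleus.

Before banking, test 0, 2.5 and 5% glycerol against your 10%, and keep the lowest that reliably vitrifies your largest cells. Excess cryoprotectant costs contrast, so you may then need fewer particles.

Refine all four time points together in Warp, RELION and M, then compare state populations, so each needn't reach 9 Å alone. Subsample your existing particles to see how many you need. Mix time points within sessions and keep Accutase and glycerol treatments identical, since both can affect translation.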